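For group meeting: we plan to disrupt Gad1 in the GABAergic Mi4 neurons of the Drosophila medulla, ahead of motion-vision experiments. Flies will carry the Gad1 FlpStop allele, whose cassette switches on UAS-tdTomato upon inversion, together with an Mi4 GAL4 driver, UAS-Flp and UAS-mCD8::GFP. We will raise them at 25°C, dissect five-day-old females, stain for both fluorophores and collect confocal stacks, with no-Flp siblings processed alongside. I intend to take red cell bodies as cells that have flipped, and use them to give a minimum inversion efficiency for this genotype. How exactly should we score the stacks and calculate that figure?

I first want to know whether red can appear without inversion. GAL4 is present throughout, so leaky tdTomato expression is conceivable, but the no-Flp siblings test that directly, along with GFP bleed-through and antibody cross-reaction. Flp could also act on other FRT sites, but ordinary UAS-mCD8::GFP has no flip-out cassette, so your denominator should be safe. The FlpStop switch is designed to lock after inversion, making lingering red protein in a reverted cell an unlikely problem.

Several UAS transgenes share the available GAL4, and a recently flipped cell may not have accumulated much tdTomato. Both would tend to make you miss flipped cells, which suits a minimum estimate. Transient developmental driver activity might flip other neurons, but these should not enter a count restricted to green Mi4 cells. I therefore think your reading is sound, and would go ahead.

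Acquire experimental and control stacks with identical sequential settings, covering a consistent region of the medulla cortex. With the red channel hidden, mark every GFP-positive Mi4 cell body in three dimensions, counting each once and avoiding projections that merge neighbours. Fix a red threshold from the no-Flp siblings, for example the 99th percentile of background-subtracted intensity in their green cell bodies. Then measure red inside each marked outline, blind to genotype, and call ambiguous cells negative.

For each fly, divide the number of cells that are both green and red by the total number of green cells, and multiply by 100. Leave red-only cells out of both counts. Pool the two optic lobes within a fly, and report the mean and confidence interval across roughly ten flies, with the control rate alongside. That is your conservative estimate of the percentage of labelled Mi4 cells with an inverted cassette at five days. If the flies carry two cassettes, red establishes only that at least one has flipped.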